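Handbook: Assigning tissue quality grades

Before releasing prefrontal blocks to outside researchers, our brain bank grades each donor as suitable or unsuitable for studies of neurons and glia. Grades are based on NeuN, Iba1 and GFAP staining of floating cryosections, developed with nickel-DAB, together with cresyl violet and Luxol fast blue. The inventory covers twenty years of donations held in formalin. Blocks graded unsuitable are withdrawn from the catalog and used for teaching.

1. **Never withdraw a block because one antibody fails.** Rabbit monoclonal anti-NeuN Abcam ab177487 can look excellent at one year of fixation and show almost nothing at five. Relying on it could condemn most of a usable archive.
2. **Grade NeuN with mouse monoclonal Abcam ab104224.** It can still detect neurons at twenty years. Accept substitutes only on performance in tissue that old, since clonality guarantees nothing.
3. **Validate on our earliest and latest donations.** Cut at 50 μm and try two or more antibodies for unproven targets. Supporting evidence is sparse and other laboratories' findings are mixed, so local confirmation is required.
4. **Expose the epitopes.** Stand tubes of sections in boiling water for 20 minutes in pH 6.0 buffer containing 10 mM citrate and 0.05% Tween 20. Transfer them to ice.
5. **Prepare for clean, even labeling.** After quenching peroxidase, use 50% ethanol for an hour, then 10% goat serum plus 1% albumin for two hours.
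6. **Build the signal.** Leave sections in ab104224, starting at 1:5,000, for 18 hours at room temperature. Biotinylated anti-mouse IgG at 1:200 and avidin-biotin complex follow for one hour apiece.
7. **Set one development time to keep grading fair.** About ten minutes in glucose oxidase-nickel-DAB is typical, judged on both validation extremes. Look for nuclei and some cytoplasm across the gray matter.
8. **Judge donors against others stored equally long.** NeuN, Iba1, cresyl violet and Luxol fast blue tend to pale, whereas GFAP may deepen, so universal cutoffs would partly grade storage time. Photograph at constant settings, average each donor's fields, and regress every stain separately on fixation years.
9. **Investigate blanks before deciding.** If cresyl violet shows neurons, try another antibody. Record the successful catalog number and the fixation duration with the grade, so recipients can choose reagents and match their groups.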